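What happens to a real signal that fails to look the part?

Certain small immune cells from mouse tumours carry proton currents so tiny that electrical leak distorts them. Standard requirements for current size and reversal voltage would probably reject many valid recordings, although the channel is there.

Or take a protein tested for binding to radioactive RNA. Its main gel band can be blank while a minor, slower form carries the label, and nobody knows why. Read only the expected position and you miss the binding. Both rules mistake atypical for absent.

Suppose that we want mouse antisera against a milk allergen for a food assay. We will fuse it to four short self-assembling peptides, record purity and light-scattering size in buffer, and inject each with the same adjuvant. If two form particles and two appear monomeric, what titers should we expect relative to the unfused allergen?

We are being invited to infer no activity from the lack of its customary signature, which shortchanges the unusual positives. The monomer peak is our feeble current or blank band. Predict no benefit from it, and we might cancel two useful groups.

In fact, sizing cannot give us the ranking. A fusion can appear monomeric by both dynamic and multi-angle scattering yet far exceed unfused antigen, possibly through weak assembly in tissue. Evidence is sparse, so treat that as a live possibility here. Longer lymph node retention, followed for at least 72 hours, may offer a clue. Keep all four groups, match dose and antigen boundaries to the unfused control, and rank them by measured titer.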